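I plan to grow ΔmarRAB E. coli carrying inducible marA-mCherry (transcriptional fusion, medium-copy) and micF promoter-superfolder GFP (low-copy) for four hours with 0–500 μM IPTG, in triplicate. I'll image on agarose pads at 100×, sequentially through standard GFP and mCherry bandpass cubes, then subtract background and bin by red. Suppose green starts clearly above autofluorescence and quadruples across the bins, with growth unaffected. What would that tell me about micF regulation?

A transcriptional fusion makes MarA and mCherry as separate proteins from one message, so red fluorescence is a relative measure of marA expression, while GFP reports transcription from the micF promoter. MarA activates that promoter by binding its marbox. Deleting marRAB removes the chromosomal source of MarA and its feedback, leaving your plasmid to set the supply. Both fluorescent proteins are stable, so each signal averages over roughly the last generation or more, and four hours allows several doublings to approach a steady level.

Your result would mean that MarA activates the micF promoter in a dose-dependent way, by about fourfold over the range you sampled. Could the brighter red cells simply be leaking signal into the green channel? Sequential imaging through standard bandpass cubes separates these proteins well, and with green already clearly above autofluorescence, the slight crosstalk is far too small to quadruple it. Unchanged growth also means that GFP is not accumulating because induced cells dilute it more slowly.

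The green signal in the lowest bin shows that the promoter is active with little induction. That is expected, since the related activators Rob and SoxS are still present and the inducible promoter probably leaks a little. Fourfold is therefore the increase over your uninduced baseline, and the full range from zero MarA to saturation could be larger.

Plot mean green against mean red for each bin, using intensity per cell area and taking error bars from the three cultures. A plateau would suggest that activation is saturating, whereas a continuing rise would mean you have not reached that point. Since micF encodes a small RNA that inhibits ompF translation, you would predict less OmpF at high induction, though what you have measured is increased micF promoter activity as MarA rises.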